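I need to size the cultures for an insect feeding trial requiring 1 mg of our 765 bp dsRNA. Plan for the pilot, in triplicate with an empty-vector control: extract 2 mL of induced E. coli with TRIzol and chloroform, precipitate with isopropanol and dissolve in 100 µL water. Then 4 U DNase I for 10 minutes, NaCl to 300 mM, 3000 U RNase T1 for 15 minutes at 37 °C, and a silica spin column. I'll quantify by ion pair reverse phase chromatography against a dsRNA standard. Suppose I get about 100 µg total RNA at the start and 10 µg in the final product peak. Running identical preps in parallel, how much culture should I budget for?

We start with 10 µg from 2 mL, or 5 µg per mL, and ask whether that figure will carry over to production.

RNase T1 is normally used on single-stranded RNA, where it cuts after accessible guanosines, so could 3000 U also damage our product? Our guanosines are paired in a long duplex, which 300 mM NaCl stabilises further, and 37 °C is far below its melting temperature. We expect trimming of unpaired tails, with little internal cutting. Besides, we measure the product peak after digestion, so any loss is already counted.

Silica columns were designed for ordinary RNA and have a finite capacity, often around 100 µg. A 765 bp duplex binds well, and our load should be comfortable once the host RNA is digested. Overloading could matter if we pooled extracts onto one column, but identical parallel preps keep the recovery the same.

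So 1 mg requires 100 preps of 2 mL, or 200 mL of induced culture. We should budget about 250 mL to cover variation and transfer losses, keeping the pilot's induction conditions, aeration and harvest density.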